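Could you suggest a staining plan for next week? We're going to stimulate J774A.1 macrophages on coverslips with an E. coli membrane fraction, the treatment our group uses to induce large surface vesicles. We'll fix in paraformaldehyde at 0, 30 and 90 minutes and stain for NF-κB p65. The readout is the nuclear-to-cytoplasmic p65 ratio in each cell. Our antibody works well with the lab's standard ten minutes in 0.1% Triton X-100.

Your standard protocol suits this experiment. Staining these cells needs special care when the large surface vesicles are themselves being counted or examined, since those can come off fixed cells in dilute SDS plus Triton, and many are lost even with milder processing. Your ratio comes entirely from the nucleus and cell body, so it does not depend on keeping them.

Fix every time point for the same duration, rinse in PBS, and permeabilize in 0.1% Triton for ten minutes. Block, apply the p65 antibody at your established dilution, wash, and add the fluorescent secondary. Wash again and mount with DAPI. Process the coverslips together, along with your normal antibody controls.

Acquire all images at the same settings, keeping the brightest nuclei below saturation. Outline each nucleus from DAPI and draw a narrow cytoplasmic ring around it. Subtract background from both regions, then divide mean nuclear intensity by mean ring intensity. Summarize the ratios within each independent experiment, and compare the 30- and 90-minute values with time zero.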